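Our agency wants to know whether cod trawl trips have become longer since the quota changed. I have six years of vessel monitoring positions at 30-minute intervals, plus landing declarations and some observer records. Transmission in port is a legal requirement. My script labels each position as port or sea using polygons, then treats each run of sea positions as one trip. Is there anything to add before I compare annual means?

Best answer: Add a step that reconstructs port calls during reporting gaps, unless a tally shows near-port gaps are negligible. Legal requirement or not, roughly an eighth of trips can lack a port position at one end. Your script would merge or mistime them, so changing reporting reliability could resemble a quota effect. Flagging alone repairs nothing.

Remove positions implying over 14 knots. Set provisional boundaries at 10-nautical-mile port zones, smaller where there is fishing or through traffic. For each gap, subtract the steaming time, (distance to port before + distance after)/transit speed. Split when the remainder allows a stop and the vessel went from inbound to outbound. Calibrate port by port on known trips, and confirm against declarations by vessel, date and area, rejecting unreachable ports.

Time the ends at the dock, using distance over speed in small zones and mean complete-track transit times, per port and direction, in large ones. Remove trips of about four records or fewer. Before comparing years, check that durations match observers' within about an hour.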